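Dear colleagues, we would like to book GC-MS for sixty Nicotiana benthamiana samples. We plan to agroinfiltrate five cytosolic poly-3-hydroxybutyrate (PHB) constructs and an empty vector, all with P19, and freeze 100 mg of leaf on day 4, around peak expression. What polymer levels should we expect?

Your only sampling point is tied to an early event, while the quantity you want develops afterwards. With such timing, capable but slow candidates score as failures. It happens with splice-altering morpholinos in mature lab-grown retina, which look weak after days but strengthen over weeks, possibly because they enter slowly.

Expression is your early event and polymer your late one, so you may well get sixty blanks and discard working constructs.

Cytosolic PHB can be undetectable on days 3–5 even as reporters peak, probably owing to slow accumulation. Please don't harvest then, even to avoid toxicity. Re-infiltrate the same marked areas, controls too, on day 5 with identical mixtures from fresh cultures. Freeze your samples on day 13, when this schedule gives quantifiable polymer, and book our instrument for after that.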